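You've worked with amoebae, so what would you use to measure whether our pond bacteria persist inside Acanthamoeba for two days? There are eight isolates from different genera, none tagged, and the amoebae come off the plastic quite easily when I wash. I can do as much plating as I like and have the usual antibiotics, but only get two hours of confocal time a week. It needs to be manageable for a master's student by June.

I'd use an antibiotic protection assay with CFU plating, washing the amoebae in tubes so that detachment no longer matters. Save the confocal for confirming the best two or three isolates.

First check that 100 µg/ml gentamicin kills each isolate within two hours in your assay buffer, since pond bacteria are often resistant. Try amikacin or polymyxin B for survivors, checking that the amoebae tolerate it.

Infect about 200,000 amoebae per sample in Page's saline at an MOI of 10 for one to two hours at 25 °C. Apply the antibiotic, then wash three times at about 500 g for five minutes. Harvest separate samples at 0, 24 and 48 hours. Plate the supernatant and repeat the antibiotic pulse before each later harvest, since escaped bacteria can grow outside. Wash, count trophozoites and cysts, then lyse through a 27-gauge needle, checking breakage under the microscope. Report CFU per amoeba and per sample.

Include bacteria without amoebae, plus E. coli K-12 as a digestible control. Heavy extracellular growth means apparent persistence could be repeated uptake, so retest those isolates with the lowest maintenance dose that controls it. Amoebae may take up enough drug to kill sensitive isolates inside them, so check any drop against drug-free samples given extra washes.

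Three independent runs in batches of four isolates should take roughly two months, including the pilot. Fix spare samples as you go for 16S FISH, which fits your confocal slots and also covers isolates that no antibiotic kills.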